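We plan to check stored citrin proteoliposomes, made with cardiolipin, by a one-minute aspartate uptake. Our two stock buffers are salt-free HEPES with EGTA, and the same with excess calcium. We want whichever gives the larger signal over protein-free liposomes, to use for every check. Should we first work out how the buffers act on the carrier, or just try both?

Best answer: Just trying both does resemble a familiar trap, in which an ingredient is compared with its absence and one special property gets credit for everything it does. In fly larvae, a genetic driver alone shrinks miniature synaptic responses, for unknown reasons, so comparison with wild type wrongly blames the gene being driven.

Here, removing divalent cations can abolish uptake, apparently by destabilising anionic membranes, and calcium's rescue then mimics regulation. Anyone claiming regulation needs about 1.5 mM free magnesium in both buffers and a sensor-free construct.

But the trap needs an attribution, and you are making none. The rescue may well happen in your tubes, and the buffer with the larger signal is still the one you want. Run both on one batch, subtract each buffer's protein-free blank, and keep the winner.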